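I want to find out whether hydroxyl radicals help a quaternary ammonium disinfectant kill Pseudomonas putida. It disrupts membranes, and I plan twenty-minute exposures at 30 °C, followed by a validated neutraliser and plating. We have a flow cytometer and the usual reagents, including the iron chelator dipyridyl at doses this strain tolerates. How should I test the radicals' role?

Carry-over onto the plates is the usual worry, but your neutraliser covers that. Less obvious is that any blocker would have to work in damaged cells. Tolerance in healthy ones can't establish this, because one stress can change what a second does.

If you reached for dipyridyl and it aggravated the disinfectant's damage, you would see no rescue and might wrongly dismiss radicals. In E. coli, an otherwise harmless dose can increase a membrane-active compound's radical signal, DNA breakage and killing. Findings differ between labs and compounds, so check whether your organism does this.

Cross solvent and disinfectant with 0, 250 and 500 µM dipyridyl, using at least three independent cultures. Measure survival and hydroxyphenyl fluorescein fluorescence throughout, with no-dye controls. Treat a lack of rescue as inconclusive unless this radical signal drops to baseline in co-treated cells. Oxygen removal is the usual cross-check, but P. putida needs oxygen to grow, which confounds it. Run that chelator-free comparison in E. coli, and count it as supporting evidence only.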